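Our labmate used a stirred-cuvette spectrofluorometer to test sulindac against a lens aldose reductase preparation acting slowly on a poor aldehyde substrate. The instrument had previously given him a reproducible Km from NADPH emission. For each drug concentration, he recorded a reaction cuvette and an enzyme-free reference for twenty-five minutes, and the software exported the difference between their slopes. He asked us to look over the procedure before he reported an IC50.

Cuvettes share the weakness of plates here. Sulindac absorbs the light that excites NADPH, while inhibition flattens an already slight decline. The reference can fade faster than the sample, giving a negative difference that recalibration cannot rescue. His Km never tested those conditions.

He should examine both raw traces. Unless inhibited slopes clearly exceed the references, he should stop timed reactions with cold acetonitrile during linear turnover and measure the alcohol by chromatography and mass spectrometry, using an internal standard. Product formed relative to the solvent control then supplies the inhibition curve.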